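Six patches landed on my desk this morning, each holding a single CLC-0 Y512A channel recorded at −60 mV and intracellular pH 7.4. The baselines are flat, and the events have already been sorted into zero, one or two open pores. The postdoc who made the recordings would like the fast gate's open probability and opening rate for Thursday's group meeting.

I must remove slow-gate closures first, because Y512A still makes them frequently. Some last under 200 ms and blend with fast closures, so skipping only obvious gaps would leave both numbers too low. I will fit the initial straight stretch of the semilogarithmic cumulative zero-current dwell distribution to get the fast time constant. Then I will exclude every zero-current event longer than five times that value, about 50 ms, dropping its whole duration and its entry and exit transitions before calculating anything. I will suggest the cleaner C212S background for next time.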